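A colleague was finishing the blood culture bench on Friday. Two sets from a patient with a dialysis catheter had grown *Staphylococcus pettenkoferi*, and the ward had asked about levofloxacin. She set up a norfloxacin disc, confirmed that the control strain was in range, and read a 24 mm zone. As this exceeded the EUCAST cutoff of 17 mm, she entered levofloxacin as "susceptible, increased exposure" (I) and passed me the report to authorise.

Released as it stands, this report could recommend a drug to which the isolate is resistant. Her technique was sound, but *S. pettenkoferi* usually gives norfloxacin zones near 36 mm. Her isolate falls 12 mm short of that, and resistant members of this species can give 22–25 mm. A good control result cannot show whether a cutoff suits the species.

I asked her to change levofloxacin to pending and measure its minimum inhibitory concentration (MIC) by broth microdilution. Under EUCAST version 15, a value above 1 mg/L is resistant, and one above 0.001 up to 1 mg/L is I. If the MIC contradicts the disc, she should confirm it with a gradient strip and let confirmed resistance stand. If no MIC is obtainable, the entry should be "not determined", with the reason.

For future isolates of this species, I suggested an MIC for passing zones below roughly 30 mm, a cautious figure that remains unvalidated. In bloodstream infections like this one, direct testing is worth considering at any diameter.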